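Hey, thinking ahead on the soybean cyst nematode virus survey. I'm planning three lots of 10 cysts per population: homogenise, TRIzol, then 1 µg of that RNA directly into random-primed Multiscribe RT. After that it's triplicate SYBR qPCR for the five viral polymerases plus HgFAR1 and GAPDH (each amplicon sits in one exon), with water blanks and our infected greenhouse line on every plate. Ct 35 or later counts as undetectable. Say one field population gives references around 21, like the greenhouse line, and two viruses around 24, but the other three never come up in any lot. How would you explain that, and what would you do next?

With no DNase step and amplicons inside single exons, your primers will also amplify genomic DNA, so it's worth comparing the amounts. Ten full cysts hold roughly 2,000 eggs and perhaps a few hundred nanograms of DNA. If a few percent survives TRIzol and a twentieth of the cDNA enters each well, that is very roughly a few thousand genome copies, giving a Ct around 26 to 28. References at 21 are about 30 to 100 times stronger. DNA would have to supply half their signal to move them even one cycle, so it is unlikely to be disguising failed RNA. These RNA viruses have no DNA stage, so false positives would require integrated copies, probably several per genome to reach 24.

Ten cysts may also struggle to yield 1 µg of RNA, so check that beforehand. In your scenario, though, references matching the greenhouse line and two strong viral signals show that input and RT were adequate. The gap from 24 to 35 is about 2,000-fold, far more than a modest yield difference could explain.

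Field variants could mismatch your primers, which the greenhouse control wouldn't reveal. However, losing eleven cycles usually takes severe mismatching, and that is less likely to hit three separate assays than those viruses simply being missing.

I'd read this as a population carrying two of the viruses, with the other three absent or below detection, plausibly through founder effects or incomplete transmission. Provided all five amplify in the greenhouse line and blanks are clean, report two detected and three not detected. Thirty cysts give roughly a 95% chance of including a virus present in 10% of cysts, so rarer infections could escape. Next, run no-RT controls once, check melts and sequence the two products. If absence matters, test a larger pool with second primer pairs or RNA sequencing.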